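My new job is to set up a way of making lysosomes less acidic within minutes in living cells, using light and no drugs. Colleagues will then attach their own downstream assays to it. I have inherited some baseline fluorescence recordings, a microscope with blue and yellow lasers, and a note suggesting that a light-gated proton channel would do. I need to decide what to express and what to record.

Lysosomal pH reflects pumping as well as leakage, so an opsin's permeability cannot tell me which way it will move. ChR2, the obvious channel, actually acidifies lysosomes when V-ATPase is running. It raises pH only with the pump inhibited, which my brief excludes. Relief of the voltage opposing the pump might explain this, but that is unproven.

I therefore need lysosomal NpHR3.0, the chloride pump, tagged with mCherry and coexpressed with lysosomal pHluorin. I will drive it at 594 nm and image with weak 488 nm excitation. After subtracting background, I will divide each trace by its prestimulation value and look for a climb over one to three minutes. I want the least power that produces this while equally lit tag-and-reporter controls remain level.

Colleagues must see that climb in their own cells, since the evidence covers only HEK293T. I should warn them that TFEB movement and mTOR inhibition cannot replace this check, because ChR2 causes both despite initially acidifying the lumen.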